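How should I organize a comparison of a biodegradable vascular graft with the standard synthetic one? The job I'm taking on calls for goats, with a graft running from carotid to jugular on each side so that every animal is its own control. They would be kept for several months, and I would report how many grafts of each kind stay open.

Pairing saves animals on paper, but it puts the whole goat at stake. With grafts on both sides of the neck, some goats get two narrowed jugulars and a swollen brain within four weeks or so, and require euthanasia. The picture is mixed across labs and isn't established for every material, so I need to see what happens in the first few we graft.

A final scan would come too late. I want Doppler measurements of narrowing and flow in both veins beforehand and then weekly, with neurological humane endpoints agreed with the vet. Daily rounds will cover head swelling, dullness, head pressing, poor balance, blindness and seizures. I'll get the vet immediately for any of those or for bilateral narrowing, even with freely flowing grafts. Early deaths need examination of the brain, jugulars and junctions, and I'll count their grafts to avoid inflating the success rate.

If trouble appears, I'll first try a single graft in each remaining goat, randomized for side and material, sparing the other vein. It takes twice the animals per graft and isn't known to protect them, so monitoring would continue. If the first goats thrive with good drainage well past a month, I'll stay with pairs and keep watching every animal.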